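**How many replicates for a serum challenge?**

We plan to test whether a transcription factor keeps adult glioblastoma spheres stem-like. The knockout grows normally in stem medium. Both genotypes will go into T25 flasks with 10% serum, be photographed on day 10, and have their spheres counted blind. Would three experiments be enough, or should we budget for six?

**Best answer**

That depends on whether your single scoring day gives the cells time to differ. Until a slow response gets going, it earns the same score as no response. Morpholinos, which alter RNA splicing, can seem useless after two days in lab-grown retina yet work over weeks, possibly in part because they enter slowly.

Your slow responders could be the controls. In H3K27M glioma cultures, controls and knockouts both flatten in serum, and controls may rebuild spheres only after two to three weeks of cell death. If your line does likewise, even six experiments could make an important gene look minor. For adult glioblastoma that is only a suspicion, so pilot the controls first. If they make no spheres within a few months, choose another readout.

Otherwise, budget for three experiments lasting at least four to five weeks. Seed a million cells per flask, return floating cells when feeding, and count re-emerged spheres in ten random fields. Collect spheres and attached cells separately for expression work, since attached controls may silence the factor and resemble knockouts.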